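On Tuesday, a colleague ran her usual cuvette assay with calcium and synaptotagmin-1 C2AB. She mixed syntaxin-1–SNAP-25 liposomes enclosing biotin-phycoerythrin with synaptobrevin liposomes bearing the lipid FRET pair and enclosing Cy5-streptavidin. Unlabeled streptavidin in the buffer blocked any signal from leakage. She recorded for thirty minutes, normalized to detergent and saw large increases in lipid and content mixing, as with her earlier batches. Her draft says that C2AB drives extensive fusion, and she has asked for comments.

The lipid dyes and Cy5-streptavidin were always on the synaptobrevin side. Under C2AB stimulation, that arrangement can give far larger signals than its reverse, even with leakage blocked. Before claiming extensive fusion, she should move those probes to the syntaxin-1–SNAP-25 liposomes and put phycoerythrin in the synaptobrevin ones. After confirming comparable size, protein content, lipid concentration and spectra, she should run old and new arrangements together and show both. A gap exceeding batch scatter means that neither amplitude, nor the mean, can be called the extent of fusion. The weaker trace is not automatically the true one.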